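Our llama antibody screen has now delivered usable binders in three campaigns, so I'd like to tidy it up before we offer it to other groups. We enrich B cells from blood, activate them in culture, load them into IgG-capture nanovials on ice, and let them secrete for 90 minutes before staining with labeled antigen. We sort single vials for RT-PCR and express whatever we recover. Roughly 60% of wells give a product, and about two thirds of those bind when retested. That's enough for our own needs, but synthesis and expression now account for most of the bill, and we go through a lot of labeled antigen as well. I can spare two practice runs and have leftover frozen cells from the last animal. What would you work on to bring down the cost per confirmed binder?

I'd cut what you pay to synthesize and express, since even perfect sorting would save only a third of those constructs. Failed RT-PCR wells cost comparatively little.

- Sequence first and test one representative per CDR3 family, keeping relatives for later. Drop broken frames and likely conventional VHs, checking hinge sequence where available. Try these filters on your past campaigns.
- Use one practice run to titrate antigen in four twofold steps downward, in minimal volume. Add an anti-IgG stain and index sort, since antigen relative to IgG helps flag weak binders.
- Use the other to clone PCR products directly and test 1 mL E. coli periplasmic extracts by ELISA, purifying only hits.
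- Some nonbinders may come from stray IgG labeling neighboring vials, even on ice. In half of one run, add 25 µg/mL unconjugated anti-llama IgG to the cells before loading, wash it out before warming, and see whether fewer empties stain.

Include known binders as expression controls, and keep your current antigen concentration as a comparator, because thawed cells may secrete less.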